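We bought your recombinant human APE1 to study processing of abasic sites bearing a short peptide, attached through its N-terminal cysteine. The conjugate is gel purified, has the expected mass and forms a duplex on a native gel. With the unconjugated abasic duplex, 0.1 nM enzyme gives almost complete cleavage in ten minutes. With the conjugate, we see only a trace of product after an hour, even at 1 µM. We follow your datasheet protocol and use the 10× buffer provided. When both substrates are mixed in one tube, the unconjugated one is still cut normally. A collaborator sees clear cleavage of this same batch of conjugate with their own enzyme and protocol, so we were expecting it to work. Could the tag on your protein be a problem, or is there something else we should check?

The magnesium in the supplied buffer is a likelier explanation than the tag. Your mixed reaction shows that the enzyme is active and that the conjugate carries no significant inhibitor. However, an N-terminal cysteine typically traps the abasic sugar as a ring-opened thiazolidine adduct. APE1 barely cuts this in standard high-magnesium buffer, even with excess enzyme, and needs the low magnesium and slightly lower pH used for nucleotide incision.

I would check these in order:

- Make up 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, allowing for any EDTA in your stocks, which can bind that little magnesium. Use 6 nM duplex and 2, 20 and 200 nM enzyme at 30°C, sampling at 10, 30 and 60 minutes. About 20 nM should suffice, but the rate may vary with peptide and sequence. Once more enzyme stops helping, incubate longer. Keep the enzyme stock below a tenth of the volume, since it carries salt and glycerol.
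- Confirm which enzyme your collaborator uses and how much. Endonuclease IV, for example, may handle the adduct differently from human APE1.
- Ask how they stop the reaction and whether they run a no-enzyme control. Heat or alkali may release the adduct or break the strand, mimicking cleavage. Stop yours with formamide and EDTA, with minimal heating.

If the new buffer doesn't help, get their exact protocol and a little of their enzyme and buffer. Test both enzymes in both buffers, with the unconjugated duplex and no-enzyme controls alongside. If cleavage follows the buffer, simply adopt theirs. If it follows the enzyme in both buffers, the tag or another difference between the preparations becomes a real possibility. In that case, send us the gel and lot number so we can look into it, and compare an untagged, full-length APE1.

APE1 also has 3' exonuclease activity that can shorten the product at high concentrations, so run cleaved unconjugated duplex as a size marker. Anneal cold just before use, since the adduct reverts to an abasic site faster in duplexes, and quantify loss of the conjugate band against the no-enzyme control. Confirm direct incision with a 3' label, where the fragment should retain the peptide and run more slowly than the ordinary abasic product.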